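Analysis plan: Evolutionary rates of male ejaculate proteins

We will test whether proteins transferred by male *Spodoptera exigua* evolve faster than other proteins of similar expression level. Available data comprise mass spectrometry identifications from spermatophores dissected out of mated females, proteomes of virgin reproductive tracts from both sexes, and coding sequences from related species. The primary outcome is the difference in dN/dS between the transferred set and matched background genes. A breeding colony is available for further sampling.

The comparison depends on assigning proteins to the correct sex. Female secretions in dissected spermatophores could put the wrong genes in the transferred set, while subtracting the female proteome would lose shared proteins.

We will therefore define the set from new material. Virgin pairs will copulate for five minutes before being eased apart. Because the male carries on and completes the spermatophore externally, we will collect it directly from him, accepting only finished, undamaged specimens. Pilot pairs will establish the waiting time.

Proteins can be cleaved even without the female, which implicates male proteases. Samples will accordingly be frozen after a brief, fixed interval, extracted with inhibitors and searched with semi-tryptic specificity.

The purity of these samples is inferred, and their proteome-wide match to natural spermatophores is untested. We will cross-check identifications against the existing datasets and flag any found in virgin female tracts but absent from male tracts. We will then estimate dN/dS for each gene and compare the transferred and background sets, both with and without flagged proteins.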